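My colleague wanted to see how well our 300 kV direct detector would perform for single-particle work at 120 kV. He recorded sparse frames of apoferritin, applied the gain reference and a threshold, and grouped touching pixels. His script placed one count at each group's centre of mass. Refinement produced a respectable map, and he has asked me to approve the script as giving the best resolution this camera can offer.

I would change the placement step before approving it. Centre of mass sounds more precise than picking the brightest pixel, but at this voltage the order reverses for groups of five or more pixels. Weak outlying charge drags the average away, while the maximum apparently stays close to where the electron arrived. Backscattering is the likely explanation.

The best fix is to stop reducing those groups to points. Add a branch to the script: when a group has N ≥ 5 pixels, deposit 1/N in every one. Leave smaller groups at their sub-pixel centroids. Each electron still counts once, but uncertain ones add less high-frequency noise.

This rule is established on just one camera model. He should confirm the boundary by reconstructing each group size with matched counts, particles and alignments, looking for a sharp fall in half-map Fourier shell correlation. He can compare the three placements the same way.

Afterwards, he should rerun everything from motion correction, because reusing the old alignments can hide much of an already modest gain.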